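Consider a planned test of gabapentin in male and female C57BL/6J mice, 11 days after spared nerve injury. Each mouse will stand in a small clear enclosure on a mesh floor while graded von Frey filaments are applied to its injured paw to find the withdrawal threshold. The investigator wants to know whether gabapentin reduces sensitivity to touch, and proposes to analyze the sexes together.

Combining sexes can dilute a drug effect when mice must leave a dark chamber to escape paw stimulation. In that test, nerve-injured males move increasingly into the light, while females can show no detectable rise.

Here the outcome is a withdrawal threshold, which does not depend on chamber preference, so the ordinary analysis applies. Compare log thresholds between gabapentin and vehicle with sex as a factor, making the routine check that males and females respond similarly. Given similar responses, pool them and report one treatment effect with its confidence interval.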